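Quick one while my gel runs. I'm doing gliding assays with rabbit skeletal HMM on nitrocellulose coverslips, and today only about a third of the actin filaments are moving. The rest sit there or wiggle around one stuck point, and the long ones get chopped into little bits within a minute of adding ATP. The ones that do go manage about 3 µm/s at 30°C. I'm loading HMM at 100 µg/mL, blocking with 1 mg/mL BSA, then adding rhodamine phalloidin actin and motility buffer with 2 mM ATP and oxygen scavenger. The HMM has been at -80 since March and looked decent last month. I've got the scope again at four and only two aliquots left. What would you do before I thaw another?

This sounds like dead heads, which pin filaments while active motors tear them apart. Try blocking them using today's leftover HMM.

After the BSA, add about 5 µM unlabeled F-actin, sheared through a fine needle, for two minutes. Flush with 1 to 2 mM ATP, wash twice without ATP, then add labeled actin. Use fresh ATP, scavenger and 10 mM DTT.

If sticking persists, mix the HMM with equimolar or greater F-actin and 2 mM MgATP, spin at 100,000 g for 20 minutes at 4°C, and load the supernatant, allowing for some loss.

Check an unilluminated field too, since intact filaments there mean photodamage and you should dim the light. If gliding is smooth but shredding continues, halve the HMM. Thaw another aliquot only if cleanup fails.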